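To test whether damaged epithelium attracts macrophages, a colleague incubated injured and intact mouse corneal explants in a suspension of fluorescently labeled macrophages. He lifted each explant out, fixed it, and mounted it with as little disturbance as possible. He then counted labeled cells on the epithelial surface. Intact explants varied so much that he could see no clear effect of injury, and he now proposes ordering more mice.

Before using more animals, he should reconsider which cells he is counting. His preparation preserves macrophages that merely settled along with any that took firm hold, and variation in the first group could conceal the second.

I would treat washing as an adjustable selection. Take fixed intact explants and a positive control known to bind macrophages. Count them after zero to five 10-minute washes under gentle rotation, starting with PBS containing 0.1% Tween-20, and plot both curves. He needs a point where intact tissue gives low, reproducible counts and the positive control stays populated. Faster loss from intact tissue would be the signal, and no reason to abandon washing. If both end up bare, he has washed too hard or too long.

The usual starting point of three or four washes comes from hemocytes on fly discs. Labs disagree even about that system, so he must check that the curves separate for cornea. If they do, he should process new explants identically and report wash-resistant surface cells, stating wash number, time and agitation. Macrophages that have entered the tissue need a separate analysis.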